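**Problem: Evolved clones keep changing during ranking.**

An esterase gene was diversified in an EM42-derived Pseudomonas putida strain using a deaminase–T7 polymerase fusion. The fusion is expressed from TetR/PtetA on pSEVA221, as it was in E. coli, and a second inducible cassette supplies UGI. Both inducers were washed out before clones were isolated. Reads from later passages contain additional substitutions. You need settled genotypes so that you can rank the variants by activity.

**Likely cause:** The washout relies on a switch carried over from E. coli. In this host and backbone, the cassette can run almost fully on without inducer. Expect induction of about 1-fold, even though the plasmid is low copy. Further washing would then achieve nothing.

**What to do:**

1. Test the switch first. Place GFP in the identical cassette and backbone, and introduce it into E. coli and your working strain.
2. Split each culture between zero and 0.5 µM anhydrotetracycline. Run cytometry at zero, one and two hours. Include empty-vector cells to distinguish always on from never on.
3. Using medians, calculate (induced − empty)/(uninduced − empty). Bright, overlapping peaks with a value near one mean constitutive expression. Try intermediate doses only if the peaks separate.
4. If expression is constitutive, assume mutagenesis has continued since plasmid entry. Reclone the variants into cells without the mutator, resequence them and then rank them. For future timed rounds, change or retune the regulator.
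5. Check the UGI switch separately by comparing mutant frequencies with and without its inducer. It may also be active unprompted.
6. If continuous mutagenesis is acceptable, set its strength through the enzyme and repair background. Lamprey deaminase gives roughly one change per selected clone with uracil-DNA glycosylase and dozens without it. Rat deaminase gives about one without it. These are not population averages.
7. Calibrate with pyrF between a T7 promoter and terminator. Divide dilution-corrected counts on uracil plus 5-fluoroorotic acid by those on uracil alone. Include polymerase-only controls in each repair background, and use rifampicin resistance as a rough off-target check.
8. Sequence past the terminator as well, since mutations can extend beyond it.

**Limits:** This failure is known from one cassette, lineage and dose. Findings vary between laboratories, and other Tet designs, including some called TetR/PtetA, do respond in P. putida. Let steps 1 to 3 settle your case.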